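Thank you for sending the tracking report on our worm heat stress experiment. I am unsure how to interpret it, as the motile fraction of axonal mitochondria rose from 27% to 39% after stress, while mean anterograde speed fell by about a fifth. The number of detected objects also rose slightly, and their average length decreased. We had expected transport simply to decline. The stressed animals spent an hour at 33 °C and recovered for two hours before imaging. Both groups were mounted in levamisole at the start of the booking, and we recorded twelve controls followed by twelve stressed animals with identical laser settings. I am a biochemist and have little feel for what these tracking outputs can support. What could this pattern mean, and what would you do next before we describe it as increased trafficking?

My best bet is mitochondrial fragmentation, which is common after heat stress and fits your more numerous, shorter objects. Small pieces breaking off stationary mitochondria can raise the motile fraction without much more material being delivered, so I wouldn't call this increased trafficking yet.

Imaging order could also contribute. Levamisole can itself raise the motile fraction while lowering anterograde speed, at least in touch neurons, and your stressed worms sat in it longer. Whether that effect grows with exposure is uncertain, but a long wait on the slide could also fragment mitochondria. Alternatively, the tracker may be splitting dim mitochondria or counting jitter as movement.

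I would do the following:

- Plot speed, length and motile fraction against time since mounting. A trend within controls that continues through the stressed group implicates mounting time.
- Check five movies per group by eye, blinded, with tracks overlaid. Count objects as motile only if they travel at least 2 μm.
- Measure flux, the number crossing a fixed line per minute in each direction. Summing their lengths approximates the material delivered.
- Repeat on three days with about twelve worms per group, alternating groups and imaging within 20 minutes of mounting. Match levamisole dose and exposure, or preferably immobilize both groups without drugs. Stagger the heat shocks to keep recovery at two hours, and analyze one value per worm.

If the length transported per minute rises in that repeat, increased trafficking is justified. If shortening persists without that rise, report smaller mitochondria, consistent with fragmentation, with no detectable increase in delivery.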